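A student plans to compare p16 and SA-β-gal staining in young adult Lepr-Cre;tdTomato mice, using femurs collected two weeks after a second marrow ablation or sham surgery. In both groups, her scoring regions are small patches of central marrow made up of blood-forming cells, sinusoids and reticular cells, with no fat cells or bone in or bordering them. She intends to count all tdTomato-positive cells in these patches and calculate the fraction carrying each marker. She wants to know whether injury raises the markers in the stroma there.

**1. When does a count of all reporter cells misrepresent stroma, and does that apply here?**

It misleads when the scored area includes other descendants of Lepr-expressing cells. Repeated mechanical injury converts some mouse marrow stromal cells into adipocytes, which keep the reporter and can carry most of the p16 and SA-β-gal signal. Osteoblasts inherit the reporter too. Her patches contain neither fat cells nor bone, so the reporter cells in them represent stroma. Her planned count is right, and she has no second population to score separately.

**2. How should she make the measurement?**

She should cut 7 µm cryosections from sham and injured femurs and process them together. For p16, she can use ab241543 at 1:200. For SA-β-gal, she can apply SPiDER-βGal at 1:2000 in citrate–phosphate buffer for 1 hour at 37 °C. After adding a nuclear counterstain, she should image the patches with identical settings and fix the positivity thresholds before scoring.

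With the group identities hidden, she then counts every nucleated tdTomato-positive cell and records whether it carries the marker. For each mouse and each marker, the fraction is the number of marker-positive reporter cells divided by the number of all reporter cells. She compares these fractions between groups, treating each mouse as one replicate.

**3. What can she conclude if the fractions are higher after injury?**

She can conclude that the markers have increased in the stroma of those patches, which is what she asked. The stains alone do not establish functional senescence, and the result describes only the regions she sampled. Neither point calls for a change to this measurement. She should go ahead with the pooled count and report any increase as a rise in stromal p16 or SA-β-gal signal in the scored regions.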